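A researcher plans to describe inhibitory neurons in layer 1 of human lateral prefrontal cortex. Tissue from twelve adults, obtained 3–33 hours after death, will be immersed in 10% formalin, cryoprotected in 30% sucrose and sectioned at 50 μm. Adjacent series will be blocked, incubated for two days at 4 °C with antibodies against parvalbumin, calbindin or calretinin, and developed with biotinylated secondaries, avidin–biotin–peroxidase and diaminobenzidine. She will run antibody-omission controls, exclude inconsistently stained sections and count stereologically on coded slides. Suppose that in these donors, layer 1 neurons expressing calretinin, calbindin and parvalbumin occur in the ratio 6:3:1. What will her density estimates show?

Her counts depend on whether each cell stays recognisable, so I would first consider the delay and the formalin. Proteins degrade after death, and crosslinking masks epitopes, potentially more for one marker than another. To distort the ranking, though, processing would have to erase about half the calretinin cells relative to calbindin, or two thirds of the calbindin cells relative to parvalbumin. These abundant proteins generally stain well in immersion-fixed human cortex over such intervals, and layer 1 meets the fixative first. Some faint cells may be lost, particularly for parvalbumin at the longest delays, but a paler cell still counts as one. Staining in deeper layers gives her a useful internal check.

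The detection reagents also have other targets. Avidin binds endogenous biotin, while red cell haemoglobin can oxidise diaminobenzidine in unperfused tissue, and the pial edge tends to collect stain. False cells would matter most for the scarce parvalbumin class. However, vessels and edge staining look different from neurons with processes, and her omission controls would reveal background from the detection system.

Finally, sucrose, drying and dehydration change section dimensions, but adjacent series shrink similarly, so this affects absolute density much more than the ratio. Incomplete antibody penetration could be selective, although two days is normally adequate for 50 μm sections, and the depth distribution of counted cells would show any unstained core.

Her estimates should show calretinin neurons as the densest, calbindin at about half that density and parvalbumin at about a sixth, close to 6:3:1. The parvalbumin figure will be the least precise because it rests on the fewest cells. These are densities of marker-positive neurons, and their sum won't represent all layer 1 inhibitory neurons, since many express none of the three and some express more than one.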